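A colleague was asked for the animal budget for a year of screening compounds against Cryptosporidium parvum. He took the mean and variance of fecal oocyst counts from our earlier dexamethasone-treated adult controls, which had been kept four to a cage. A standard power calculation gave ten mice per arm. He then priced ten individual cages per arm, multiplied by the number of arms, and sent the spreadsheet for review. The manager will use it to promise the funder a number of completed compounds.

Put the mice back in cages of four before pricing anything. The calculation borrows its baseline from grouped animals and applies it to isolated ones, which can have much weaker infections. Of ten controls housed alone, only about six might shed detectably, and output could fall by roughly an order of magnitude, with wide uncertainty. The budget could buy a year of inconclusive screens in which useful compounds are discarded.

The spreadsheet should be rebuilt as follows.

1. Keep the historical estimates, which are appropriate once the housing matches. Do not substitute pairs, whose behavior is unknown.

2. Allow for resemblance between cagemates. Multiply ten by 1 + (m − 1)ρ, with m = 4 and ρ the within-cage correlation. Values of 0.2, 0.4 and 0.6 give 16, 22 and 28 mice, or four, six and seven cages per arm. Check power with so few cages, and base the promise on a cautious figure.

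3. Schedule one shipment per screen, or block by shipment, and assign treatments randomly to entire cages.

4. Include staff time for marking and repeatedly sampling every animal. About ten minutes in a clean beaker provides individual pellets, after which the mouse rejoins its group.

5. Specify the outcome as log(time-averaged count + 1) for every mouse, nonshedders included, with cage as a random effect.

6. Fund quantitative PCR checks on some samples, including microscopy negatives. Count a screen as complete only when its controls shed at the planned frequency and intensity, and record housing, deaths and separations.

The size of the isolation penalty is poorly established, and nobody knows its mechanism. If he still prefers individual cages, he should first pilot them here. Until then, that option needs to be costed at 55–60% shedding and checked at 40% with much lower counts.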